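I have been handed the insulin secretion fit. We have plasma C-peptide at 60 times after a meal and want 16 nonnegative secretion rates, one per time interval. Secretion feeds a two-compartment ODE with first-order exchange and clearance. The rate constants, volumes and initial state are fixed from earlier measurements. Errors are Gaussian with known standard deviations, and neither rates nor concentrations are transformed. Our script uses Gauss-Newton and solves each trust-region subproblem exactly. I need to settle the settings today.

Do I have any reason to change the solver? In poorly identifiable nonlinear kinetic models, I would default to steps in the plane of the gradient and Newton direction. Exact steps usually give fewer successful starts per gradient evaluation there, probably because they follow the errors of an approximate Hessian more closely. Experience varies between labs, so I would check that choice by running both from identical starts.

But what is unknown here? Only the secretion rates, which enter a fixed linear system. My predictions are therefore c + Aθ, with A constant. With W holding the inverse variances, the negative log-likelihood is exactly quadratic, and the Gauss-Newton matrix AᵀWA is its true Hessian. There is no curvature error for a step to follow, and any local minimum is global.

I will keep the exact solver. I will run the script with its nonnegativity bounds, confirm that a second start reaches the same objective value, and inspect the residuals before reporting the secretion profile with its uncertainty.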